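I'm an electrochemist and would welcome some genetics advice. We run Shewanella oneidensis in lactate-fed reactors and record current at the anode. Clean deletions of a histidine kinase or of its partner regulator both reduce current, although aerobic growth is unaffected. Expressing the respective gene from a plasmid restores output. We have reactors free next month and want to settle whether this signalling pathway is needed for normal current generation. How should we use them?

Your most informative reactor will hold a strain you haven't made yet, one missing both proteins. Removing just one leaves the other free to exchange phosphate with unintended partners, which might suppress current. Your plasmids would stop that interference as well as restore signalling, so recovery fits both explanations.

Before the run, make an unmarked, in-frame double deletion and a version carrying both genes at roughly native expression.

Run these with the wild type, the singles and their complemented strains, giving empty vector to every strain without added genes. Replicate independently and include every strain in each batch. Specify the smallest loss of current density you care about, and compare the double against the wild type and each single.

Low current in the double, reversed by both genes, shows the pathway is needed. If the confidence interval against wild type rules out your specified loss, it is unnecessary in these reactors.

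Such interference has little direct evidence behind it, so if only the singles underperform, express each gene alone in the double and see whether current falls again.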